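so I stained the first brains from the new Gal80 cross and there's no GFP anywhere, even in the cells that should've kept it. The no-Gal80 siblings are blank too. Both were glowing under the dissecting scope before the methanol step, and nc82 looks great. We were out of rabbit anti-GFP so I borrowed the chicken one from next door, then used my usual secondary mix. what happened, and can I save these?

Your usual mix almost certainly contains an anti-rabbit secondary, which won't recognise the chicken primary. Methanol killed the native GFP fluorescence, while your anti-mouse still picked up nc82. The chicken antibody should still be bound, so you can very likely save them.

1. If they're mounted, float the coverslip off with PBS. Wash three times for 20 minutes in PBS with 0.3% Triton.
2. Block for 30 minutes in 5% normal goat serum.
3. Borrow an anti-chicken IgY Alexa 488 from next door and use it at 1:500 for one or two nights at 4°C, in the dark.
4. Wash as before and remount. Image the no-Gal80 siblings first, then keep those settings for the Gal80 brains.

Try a few siblings first if the others are precious, since signal in those confirms the diagnosis. If they stay blank, or your mix already included anti-chicken, suspect the borrowed primary. Restain with a fresh aliquot, typically at 1:1000 for two nights, followed by the secondary.

If that fails, or you mounted in a hard resin such as DPX, dissect new brains, fix for 20 minutes in 4% paraformaldehyde and skip the methanol, so you keep native GFP as a backup.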